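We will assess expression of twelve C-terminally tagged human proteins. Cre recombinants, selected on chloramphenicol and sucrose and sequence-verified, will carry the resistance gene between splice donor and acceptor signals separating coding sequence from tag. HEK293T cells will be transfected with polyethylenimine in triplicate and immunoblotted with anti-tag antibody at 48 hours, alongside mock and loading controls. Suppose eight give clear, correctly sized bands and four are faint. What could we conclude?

An anti-tag band in this design requires transcription, removal of the intron containing the resistance gene, translation into the tag and survival of the protein. A correctly sized band absent from the mock lane is therefore good evidence that all of those steps worked.

One concern is that the bacterial sequence contains cryptic splice acceptors that divert transcripts from the intended junction. DNA sequencing would not reveal their use, and the products would usually lack the tag. However, all twelve constructs share the same cassette and splice signals, and eight yield clear products of the right size. Any loss inherent to the cassette should be broadly shared and is evidently tolerable. To explain the four faint bands, it would have to become several times worse with those particular coding sequences. Neighbouring sequence can influence splicing, so this is possible for an individual construct, but it is less likely than ordinary differences between proteins.

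The other consideration is that band intensity reflects the amount of tagged protein recovered and transferred. Human proteins expressed from one vector commonly differ tenfold or more through translation, turnover and toxicity. Large or membrane proteins may also extract or transfer poorly, and C-terminal processing can remove a tag. A loading control does not distinguish these causes, so faintness cannot be assigned specifically to instability or to any other mechanism.

The justified conclusion is that the system works and eight constructs express tagged protein of the expected size. The other four give low detectable levels under these conditions, provided their faint bands are correctly sized and absent from the mock. This is an ordinary outcome for such a panel and does not indicate a faulty cassette. If those four are needed, checking the insoluble fraction and running RT-PCR across the junction would be sensible first steps.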